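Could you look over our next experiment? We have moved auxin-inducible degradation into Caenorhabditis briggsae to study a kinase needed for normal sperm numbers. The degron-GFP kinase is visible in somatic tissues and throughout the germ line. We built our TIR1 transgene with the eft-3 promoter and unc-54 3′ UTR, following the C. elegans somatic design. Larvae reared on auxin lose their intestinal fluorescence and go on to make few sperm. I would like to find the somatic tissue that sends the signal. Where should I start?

Start by finding out whether the germ cells still have their kinase. In C. elegans, that driver can strongly deplete germline protein, probably through weak TIR1 expression there, so your defect might need no somatic signal. The evidence is limited and varies between labs, so test it in your species.

Repeat your exact treatment with an independent germline marker. In the gonad's middle plane, average GFP across about three distal regions, and examine the spermatogenic cells too. Calculate (test − background)/(reference − background), using untagged worms with driver and marker as background and tagged worms without TIR1 as reference. Include untreated worms, since degradation can occur without auxin.

Next, build germline-only, intestinal and sheath drivers, modeled on sun-1p, ges-1p and lim-7p, and measure each the same way. If germline depletion lowers sperm counts, the kinase has a germline role. If it matches your current depletion without effect, germline loss alone is insufficient. Claim a somatic signal when a somatic driver lowers counts with germline kinase intact. Until then, call the site unresolved.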